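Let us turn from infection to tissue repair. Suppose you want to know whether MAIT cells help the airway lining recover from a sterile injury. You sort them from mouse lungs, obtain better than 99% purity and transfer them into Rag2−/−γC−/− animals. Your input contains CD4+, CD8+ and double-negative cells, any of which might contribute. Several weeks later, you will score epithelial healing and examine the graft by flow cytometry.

Who gets the credit if healing improves? By then, the few conventional T cells that slipped through may have multiplied to around a tenth of the graft.

You remove them with anti-CD4 and anti-CD8. Inject 0.1 mg of each into the peritoneum two days after transfer, repeat on day five or six, and stop. Wait until at least day fourteen before the injury.

Now, you may object that I have just destroyed two of our three subsets. Yet the established graft still contains all three, in about their usual proportions, and overall MAIT frequency changes little. Bearing an antibody's target does not necessarily predict lasting loss from a population that goes on to expand. We do not know the mechanism here. So use this course for cleanup, and never count on it to make a double-negative graft.

The evidence is narrow, and repair is a new application. Compare MAIT numbers, subsets and tetramer-negative T cells with and without treatment, and include mice given only antibody to see whether it affects healing.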